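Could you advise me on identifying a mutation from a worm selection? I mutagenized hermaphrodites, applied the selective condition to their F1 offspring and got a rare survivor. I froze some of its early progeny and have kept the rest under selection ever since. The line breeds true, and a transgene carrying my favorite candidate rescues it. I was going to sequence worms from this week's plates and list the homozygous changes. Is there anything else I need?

Send the early progeny for sequencing, before any backcross, together with the parental strain, and keep the heterozygous calls. Your survivor may have needed single copies of two recessive loss-of-function mutations. Once selection fixes one that is sufficient in two copies, a partner with dead or sterile homozygotes can vanish. This week's worms would still breed true and be rescued.

Include missense, nonsense, splice and frameshift variants, even in essential genes. Do not demand an allele fraction near 0.5 or presence in the current line. After mapping, try RNAi against each candidate in wild type under selection, going beyond your favorite. A failed knockdown does not clear a gene.

Next, make your leading allele afresh and test both zygosities. A heterozygote that behaves like the founder ends the search. If it fails, combine it with each candidate partner and look for survival of double heterozygotes, but neither single, at your original dose. Use plenty of animals, balance lethal alleles and verify them after thaws. Nobody knows how common partner loss is, so let those tests decide.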